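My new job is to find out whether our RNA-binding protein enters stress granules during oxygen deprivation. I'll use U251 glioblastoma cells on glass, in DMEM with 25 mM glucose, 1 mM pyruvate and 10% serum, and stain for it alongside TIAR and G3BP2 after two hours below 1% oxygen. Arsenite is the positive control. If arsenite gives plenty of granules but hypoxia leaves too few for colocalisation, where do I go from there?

In that event I'd have tested the detection, but never the liquid surrounding the cells. A background component can block the response to one stimulus while letting another through, so a positive control that uses a different trigger offers limited comfort.

Here arsenite would vouch for the antibodies, while the pyruvate in my DMEM could be depriving me of the structures I need. I'd be tempted to settle for the arsenite images. But granule composition varies with the stress, so I could end up assigning our protein to hypoxic granules that it never enters.

Sodium pyruvate can keep glioblastoma cells from assembling granules under acute hypoxia, for reasons not yet established. My next attempt should therefore start with a rinse and a change to pyruvate-free, high-glucose DMEM with glutamine, about an hour before the chamber. The 10% serum can stay. I'll draw off half the medium, flush for ten minutes, reflush halfway through the two hours, and fix as soon as the lid comes off. I'll include wells with 1 mM pyruvate put back, which should lose the granules if I'm right, and normoxic partners for each medium. Then I'll score our protein within double-positive foci in the pyruvate-free wells.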